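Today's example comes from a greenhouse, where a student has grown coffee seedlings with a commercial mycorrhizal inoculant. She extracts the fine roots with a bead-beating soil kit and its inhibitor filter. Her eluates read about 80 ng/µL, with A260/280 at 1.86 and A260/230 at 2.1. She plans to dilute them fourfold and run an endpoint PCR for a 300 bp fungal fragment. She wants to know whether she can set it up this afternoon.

You will remember that coffee roots can make absorbance misleading. When phenolics and other ultraviolet-absorbing compounds come through with the DNA, A260/280 can fall to about 1.1, A260/230 can fall to about 0.3, and the apparent concentration is inflated. People then discard kit extracts that would have amplified. In that situation, we set the ratios aside and rely on the extraction method and a trial reaction.

Now look at her numbers. Ratios of 1.86 and 2.1 are what we expect of clean nucleic acid. There is no sign of that absorbing background, so she has no poor ratios to overrule and no particular reason to distrust the concentration. The ordinary reading is the right one.

She should go ahead as planned. Eighty divided by twenty is four, so 10 µL of extract plus 30 µL of water gives about 20 ng/µL. She adds 2 µL to each 25 µL reaction, includes her usual no-template control, and looks for a distinct band near 300 bp. She needs neither extra cleanup nor a separate pilot.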